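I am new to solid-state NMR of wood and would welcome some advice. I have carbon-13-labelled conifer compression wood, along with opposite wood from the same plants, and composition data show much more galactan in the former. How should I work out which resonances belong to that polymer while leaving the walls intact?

Expect fairly immobile, disordered galactan, even in never-dried material. Mobility filters and INADEQUATE will probably leave it poorly resolved, so read whole residues through their C4 carbons instead.

Collect identical cross-polarisation proton-driven spin diffusion spectra of both woods with 30 ms mixing. At 78.5 ppm (4-linked galactose) and 69.5 ppm (terminal galactose), subtract the opposite slice from the compression slice. Scale initially on cellulose at 89 ppm, keeping peaks that withstand rescaling.

This advice rests on one pine species, so first check 1D spectra. Sharp galactan favoured by 2 s direct polarisation would justify INADEQUATE.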